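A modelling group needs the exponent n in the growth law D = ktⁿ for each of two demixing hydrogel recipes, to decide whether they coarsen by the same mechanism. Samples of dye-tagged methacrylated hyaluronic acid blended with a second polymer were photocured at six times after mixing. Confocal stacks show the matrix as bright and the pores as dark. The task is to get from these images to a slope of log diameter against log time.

Count any matrix droplets enclosed in pores as pore space before measuring D. The reason follows from how the image forms.

The dye marks a polymer wherever it lies, including droplets stranded as pores grow and merge. Correct segmentation calls these matrix, and a distance transform measures to the nearest matrix voxel.

Consider a spherical pore of diameter D with a central droplet of diameter d. An inscribed sphere must fit between radii d/2 and D/2, so its diameter is at most (D − d)/2. As d shrinks, this approaches D/2, meaning that a speck is enough to halve the reading. Off-centre droplets do less harm, and local thickness is also biased downward.

Now write the measured diameter as fD. Then log(fD) = log k + n log t + log f. A constant f changes only the intercept, but droplets appearing late make f fall with time and lower the slope. If only one recipe traps them, identical kinetics can look like different mechanisms.

This leads to the following procedure.

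1. Examine pore interiors across both series, particularly the late samples. Empty pores need no correction.
2. Compensate for dimming with depth and segment, preserving this mask for phase fractions.
3. Find fully enclosed matrix islands by 3D connectivity, since sectioned struts resemble islands in 2D. Check boundary components visually.
4. Convert confirmed islands to pore in a copy, recording their volume fraction.
5. Calculate calibrated mean local thickness on both masks throughout, and state that it is volume weighted.
6. Test the filling against manual wall-to-wall widths, because its support is geometric rather than experimental. Droplet-free stacks give the offset between methods. Use identified manual values where droplets are inseparable from walls.
7. If late pores exceed the stack depth, image deeper or switch the whole series to in-plane widths.

Fit n to the corrected diameters. A difference in exponents found only with the original masks reflects inclusions.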